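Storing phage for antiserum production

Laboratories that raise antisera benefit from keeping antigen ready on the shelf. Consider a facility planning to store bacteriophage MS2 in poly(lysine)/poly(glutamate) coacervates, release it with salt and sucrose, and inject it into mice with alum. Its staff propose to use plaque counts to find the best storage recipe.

Plaque counts establish that phage remains infectious, but antiserum production depends on the antibody response. Porcine parvovirus handled this way raises less IgG than free virus even without heating, which is reason to check a phage too. First immunize with unheated coacervate-derived phage, free phage in buffer, and free phage in release solution, matching antigen and alum. Include polypeptides alone. The release-solution group tests the salt and sucrose before anyone changes polymers. Compare geometric mean IgG titers against native phage, and choose the recipe on that evidence.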